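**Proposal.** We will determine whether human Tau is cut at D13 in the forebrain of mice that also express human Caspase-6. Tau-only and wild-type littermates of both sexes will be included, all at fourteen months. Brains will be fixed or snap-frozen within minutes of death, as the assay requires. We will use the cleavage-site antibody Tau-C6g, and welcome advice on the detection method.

**Review.** Post-mortem proteolysis is the customary objection, but collection within minutes deals with it.

I am more concerned that a single reagent must both find the product and vouch for its identity. An antibody raised against a short stretch of protein may bind other things too, and unless the tissue's components are separated, their signals merge. Tau-C6g does label paraffin sections of wild-type mouse brain, which lacks its epitope, at 1:100 after pH 9 retrieval. Nobody knows what it binds there. Such staining could appear to fulfil this aim with no Tau having been cut.

Please freeze the tissue and specify a denaturing western blot, with about 20 µg of lysate per lane. For a standard, incubate about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Define a positive as a Tau-sized band that wild-type brain and undigested Tau both lack. The blot can fail to detect cleaved brain-derived Tau, and is unproven for cleavage in vivo, so state in advance that a negative will leave the question open.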